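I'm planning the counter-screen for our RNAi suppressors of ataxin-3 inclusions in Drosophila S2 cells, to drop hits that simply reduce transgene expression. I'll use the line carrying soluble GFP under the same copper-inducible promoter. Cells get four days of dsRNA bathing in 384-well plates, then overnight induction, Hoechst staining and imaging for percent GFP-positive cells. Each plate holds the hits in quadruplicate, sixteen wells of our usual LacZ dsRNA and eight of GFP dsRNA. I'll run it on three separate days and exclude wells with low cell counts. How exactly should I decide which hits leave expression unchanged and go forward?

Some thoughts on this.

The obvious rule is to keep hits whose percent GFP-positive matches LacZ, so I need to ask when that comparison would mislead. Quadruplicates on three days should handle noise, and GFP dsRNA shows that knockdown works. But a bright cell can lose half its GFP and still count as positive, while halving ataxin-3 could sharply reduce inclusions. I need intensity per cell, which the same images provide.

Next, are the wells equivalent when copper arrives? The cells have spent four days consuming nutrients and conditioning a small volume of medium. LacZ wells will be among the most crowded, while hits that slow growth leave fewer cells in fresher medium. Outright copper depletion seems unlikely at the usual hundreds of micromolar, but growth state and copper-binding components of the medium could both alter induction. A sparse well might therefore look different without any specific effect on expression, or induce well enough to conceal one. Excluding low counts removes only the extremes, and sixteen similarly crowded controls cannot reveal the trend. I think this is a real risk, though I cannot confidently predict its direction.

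Plotting intensity against nuclear count will show any such trend.

But could the controls share an error unrelated to crowding? LacZ dsRNA is diced into many small RNAs, and one short match to a fly transcript might lower reporter expression. All sixteen wells would then agree on all three days, and GFP dsRNA would still look strongly silenced. Nothing on the plate shows what undisturbed expression is. If LacZ gave 80 percent of normal, allowing a further 10 percent drop would pass hits that had lost 28 percent.

I would therefore add mock wells and a second, unrelated dsRNA to every plate, induced identically. If LacZ agrees with both, keep it. If it alone is low, replace it with the second control. If both dsRNAs are equally low, suspect a general treatment effect and keep them as the baseline.

Then advance hits whose per-cell intensity, relative to that validated baseline, has a confidence interval across days within a preset margin, say 0.8 to 1.25.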